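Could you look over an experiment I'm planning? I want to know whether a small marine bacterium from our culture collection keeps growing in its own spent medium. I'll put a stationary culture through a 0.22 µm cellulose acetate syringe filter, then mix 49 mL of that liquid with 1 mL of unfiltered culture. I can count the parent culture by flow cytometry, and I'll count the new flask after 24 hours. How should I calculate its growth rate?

Begin by counting the spent medium, because filters of this rating can let cells through. Roughly a tenth of coastal seawater's heterotrophic prokaryotes pass polyethersulfone, with small-celled groups overrepresented, and other materials pass about 1% to a quarter. Nobody can give you a figure for your culture from that.

Filter your full volume, then stain fresh filtrate, parent culture and cell-free medium. Use one set of cytometer settings that captures small, dim cells. Subtract the cell-free reading from the other two, and divide filtrate by parent to get f. If the filtrate is at background, starting carryover is negligible.

Your flask will begin at N₀ = N × (0.02 + 0.98f), with N the parent abundance. Even 2% passage would nearly double your inoculum, so using N/50 could show a doubling where nothing grew. If you need cleaner medium, try a 0.1 µm filter first and recount.

In either case, incubate some uninoculated filtrate alongside. Count the inoculated flask immediately after mixing, and use that value in ln(Nₜ/N₀)/t.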